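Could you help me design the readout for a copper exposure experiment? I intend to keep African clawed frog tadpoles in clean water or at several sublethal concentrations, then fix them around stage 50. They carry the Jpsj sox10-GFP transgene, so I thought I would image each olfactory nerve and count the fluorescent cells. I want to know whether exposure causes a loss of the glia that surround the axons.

Change the readout to vimentin-stained wrapping cells before exposing any animals. Even in a healthy nerve at this stage, your line labels only a small number of round cells, most of them superficial. The sheath consists of some 300 elongated cells distributed through the nerve's thickness. Copper could remove many of them and leave your GFP score untouched.

Start with three or four unexposed nerves, since experience with these markers is uneven across labs.

Three days before fixing, fill the axons. You can do this by electroporating 10 kDa fluorescent dextran into the nasal cavities, giving six pulses of 15 V and 25 ms at 2 Hz with alternating polarity.

A suitable stain begins with 4% formaldehyde for an hour at room temperature. Slice horizontally at 300 µm, permeabilize in 0.2% Triton X-100, and block with 2% normal goat serum for an hour. Incubate for two nights at 4°C in mouse anti-vimentin (14h7, 1:250) together with a non-mouse anti-GFP, then overnight in secondaries at 1:250. Process a tissue that you know contains GFP in parallel.

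Image the whole depth and reslice into cross-sections. Identify cells whose processes encircle dextran, and ask how many also carry GFP. A clear majority would justify using the reporter. Should they lack it, look at endogenous Sox10 before calling them negative, because if the transgene is merely silent or faint, they could still contain the protein.

For the exposure itself, stain treated and control animals together, match their stages, and count from coded stacks. Leave the olfactory bulb out so that its vimentin-positive radial glia do not inflate the totals. If the wrapping cells are ensheathing glia, as their form, location and abundance make likely, a fall in their count points to glial loss.

Set vimentin-positive wrapping cells per nerve as your primary endpoint, and tally the round green cells separately.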